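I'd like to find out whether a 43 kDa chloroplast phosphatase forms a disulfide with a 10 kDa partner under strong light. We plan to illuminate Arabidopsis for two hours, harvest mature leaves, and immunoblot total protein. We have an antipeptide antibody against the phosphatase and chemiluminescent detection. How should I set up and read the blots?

Be careful about recognising the product solely by where it runs. Crude extracts hold many molecules, and a bystander at the right spot is easily taken for the one you want. Fungal extracts, for example, can contain a metabolite that matches the hormone auxin on a chromatography plate, and it takes another property, such as staining colour, to tell them apart.

Your 53 kDa product would sit on the Rubisco large subunit, so the likely error is finding a linkage where there is none.

Nonreducing conditions can increase nonspecific antibody signal at that subunit. We don't know why, and few antibodies have been examined, but Rubisco should be your first reading of a band there that reductant abolishes.

Extract in acid, alkylate, and divide each sample into reduced and unreduced portions. Stain the membrane for total protein and see whether your band follows Rubisco's outline. Most importantly, include an illuminated phosphatase knockout without reductant, where a true complex should be missing. If you have no knockout, try preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco. Leave the partner until you have shown that the band contains phosphatase.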